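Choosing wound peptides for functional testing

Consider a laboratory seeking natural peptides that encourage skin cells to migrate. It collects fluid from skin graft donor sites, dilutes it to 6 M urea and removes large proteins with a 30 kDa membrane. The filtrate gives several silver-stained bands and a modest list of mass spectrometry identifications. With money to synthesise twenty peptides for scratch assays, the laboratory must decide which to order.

The peptides seen in a wound fluid filtrate depend on the buffer present during filtration. Urea alone recovers them poorly, so promising candidates may never reach the instrument. Binding to retained proteins or the membrane is a likely but unconfirmed cause.

The laboratory should therefore extract again before ordering. Three 100 µL aliquots of one fluid each receive 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4. One also contains 0.05% RapiGest and another 0.1% trifluoroacetic acid, as final concentrations. Following 30 minutes at room temperature, each is centrifuged through rinsed 30 kDa regenerated cellulose at 14,000 g for 30 minutes and pooled with a 100 µL buffer wash.

If an additive enriches the silver-stained pattern, extraction restricted the original list. Undigested LC-MS/MS then shows which buffer yields the most unique peptides, and candidates should come from replicated preparations in that buffer. The size of the gain is not well established and must be measured locally. Until then, the list represents only what urea recovered.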